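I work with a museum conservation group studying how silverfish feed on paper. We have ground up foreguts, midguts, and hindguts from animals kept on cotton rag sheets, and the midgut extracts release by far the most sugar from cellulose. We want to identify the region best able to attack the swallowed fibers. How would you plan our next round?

First find out how much of that activity lies with the fibers. Ground segments include wall enzymes that may never touch paper, sometimes enough to put the wrong region first.

Open fresh segments and any peritrophic membrane in cold buffer, and flush out everything without scraping. Disrupt contents and walls separately. Assay each supernatant and a mild detergent extract of each pellet at the region's pH. Rank regions by total activity in the contents per gram of animal.

The split differs among insects, so let your wall measurements show whether it matters in silverfish.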